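A botanist would naturally assume that if a bleaching RNA made in leaf veins still whitens the surrounding tissue, its movement between cells is intact. Yet mutants with real transport defects can bleach too, probably because the RNA also uses the sap and a less affected type of channel.

Likewise, a lamin protein that assembles poorly into the nucleus's lining can look correctly placed, because its lipid anchor holds it there regardless. In each case, an alternative path to the visible result can make a serious defect look slight.

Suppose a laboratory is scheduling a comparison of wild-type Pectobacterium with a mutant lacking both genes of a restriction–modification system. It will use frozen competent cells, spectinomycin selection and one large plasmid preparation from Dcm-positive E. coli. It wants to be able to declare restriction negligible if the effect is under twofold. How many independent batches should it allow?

Failed transformation, like a white patch or a bright rim, can arise in more than one way. The alternative here is a methylation-dependent nuclease, which may be expressed once the methyltransferase is gone and would attack the Dcm-marked plasmid. More batches would only tighten the interval around a misleadingly small ratio.

Since the mutant may have swapped barriers, spend the replicates on wild type versus an endonuclease-only mutant. Estimate the scatter of log efficiencies in a pilot, and allow enough batches for an interval around one to exclude twofold. Reserve further sessions for testing the two-gene mutant with plasmid from itself, the wild type and E. coli, after growth with a methyltransferase construct or empty vector. A preference for its own plasmid that shrinks when the methyltransferase returns would indicate a second barrier.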